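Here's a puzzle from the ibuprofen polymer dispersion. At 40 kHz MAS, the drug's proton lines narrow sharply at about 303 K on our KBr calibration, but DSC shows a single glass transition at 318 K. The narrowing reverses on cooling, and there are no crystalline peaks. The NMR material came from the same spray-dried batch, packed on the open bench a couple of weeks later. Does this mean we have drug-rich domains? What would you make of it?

My best bet is that the NMR material picked up water, so this isn't yet evidence for domains. A few percent can lower the glass transition by tens of kelvin in a hygroscopic polymer such as PVP, and a capped rotor retains it, making the narrowing reversible. The gap is also larger than it looks, since narrowing needs motion at tens of kilohertz, which usually arrives well above the DSC transition.

Next, check that the KBr calibration was done at 40 kHz with the same gas flows, because friction can add 20 K or more. Even then, KBr's T1 and shift thermometers can disagree near room temperature, where T1 changes slowly, by enough to account for part of your gap. This doesn't happen in every lab, so check both against neat methanol in a sealed rotor at three set points under your running conditions. Compare absolute temperatures and spans, and adopt the methanol scale if either supports its span within 1 to 2 K.

The third possibility is that ibuprofen moves locally within a well-mixed glass, in which case the drug narrows while the polymer stays broad. Real domains come after these, although moisture can itself cause separation, and DSC can miss domains below a few tens of nanometres.

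The quickest test is DSC on the rotor contents, or equally exposed powder, in a hermetic pan. Start near 200 K, since amorphous ibuprofen has its transition around 228 K, and use the first heating. If your 318 K came from a second heating or a vented pan, it probably describes dry material. A single, much lower transition points to water, while two suggest separation. TGA or Karl Fischer titration will give the water content.

Then dry some powder under vacuum at room temperature for a day or two, pack it under dry nitrogen and repeat the series. If the narrowing moves up substantially, water was responsible, and dry storage and packing are the fix.

If it persists, measure proton T1 and T1ρ for drug and polymer through 13C cross-polarisation, at about 10 kHz and well below the narrowing temperature so that spin diffusion is efficient. Matching values for both indicate mixing to a few nanometres, favouring local motion. Different T1ρ values alone suggest domains of roughly 5 to 30 nm, and different T1 values suggest larger ones.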